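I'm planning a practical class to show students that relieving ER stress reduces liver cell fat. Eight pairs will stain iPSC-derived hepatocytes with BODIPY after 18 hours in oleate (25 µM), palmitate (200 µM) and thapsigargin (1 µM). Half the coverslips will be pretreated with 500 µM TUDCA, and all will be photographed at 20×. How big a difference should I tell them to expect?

Best answer: Your demonstration relies on seeing one contribution disappear from a total that has another large source. Whenever that second source is turned up high, treated and untreated samples tend to look alike, even if the treatment does its job.

With your recipe, a bit more than half the staining would be there without thapsigargin. In practice TUDCA does even worse than that arithmetic implies, possibly because the two insults together are too much for it, though that hasn't been tested. Expect essentially no difference, even in healthy-looking cells, and a class that goes home believing ER stress is irrelevant.

Palmitate at 200 µM can wipe out the rescue that this TUDCA dose gives at 0 or 50 µM. I'd assign two pairs each to 0, 50, 100 and 200 µM, all with the same oleate. Give each pair four coverslips: fatty acids only, plus TUDCA, plus thapsigargin, and plus both. Have them measure lipid per cell, work out what thapsigargin adds, and then ask how much of that TUDCA removes. Rehearse it first, because the cutoffs come from one donor line and may shift in yours.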